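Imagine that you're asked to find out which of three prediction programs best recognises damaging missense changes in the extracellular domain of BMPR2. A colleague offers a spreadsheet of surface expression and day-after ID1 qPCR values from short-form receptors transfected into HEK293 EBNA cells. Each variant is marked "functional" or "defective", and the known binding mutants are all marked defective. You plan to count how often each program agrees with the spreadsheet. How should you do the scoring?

Begin with the answer key. That word "functional" means that a variant passed one assay in a protein-production line. A BMPR2 variant can do that and still be inactive in a reporter assay in liver or endothelial cells. If a program calls such a variant damaging, you will penalise it for what may be a good prediction. And those reassuring binding mutants? They signal poorly in all of these cells, so they tell you nothing about this kind of miss.

You can keep the severe defects. It's the passes that need confirming, and here is how.

Put EBNA cells and an endothelial line into 24-well plates, in DMEM with 10% fetal bovine serum. Transfect triplicate wells with short-form receptor, BRE-luciferase and β-galactosidase. Alongside your variants, run wild type, empty vector, G83E, which abolishes signalling, and G89E, which reduces it. Add N126S, since it is known to slip through the EBNA qPCR test. Wait 48 hours, remove serum overnight, and read both enzymes.

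Now for the part to underline. Use three doses of receptor DNA, and keep readout, timing and serum the same for both lines. We don't yet know whether to blame the cells or the way they were assayed, and this design lets you pull those apart.

Divide luciferase by β-galactosidase. Then, for each host and dose, take variant minus empty vector, over wild type minus empty vector.

Does the variant pass at every dose in EBNA alone? Take your label from the endothelial line. Does a lower dose or the matched protocol make it fail in EBNA? Adopt those conditions and relabel it. Does it pass in both, with the defective controls failing? Label it "no defect detected under these conditions".

Then set aside as unclassified anything supported only by an EBNA pass, and score your three programs against the revised key.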